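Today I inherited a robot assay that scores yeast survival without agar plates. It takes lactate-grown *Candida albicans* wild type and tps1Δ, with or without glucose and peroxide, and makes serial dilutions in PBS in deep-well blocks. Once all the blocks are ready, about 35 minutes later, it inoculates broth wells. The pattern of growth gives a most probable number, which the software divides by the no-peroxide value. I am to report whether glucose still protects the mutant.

The tps1Δ cells sit in PBS for up to 35 minutes. That is long enough for this mutant to lose viability, seemingly through hypoosmotic shock, and a dead cell can no more cloud a well than form a colony.

The software's answer is therefore true survival multiplied by stressed-cell recovery over unstressed-cell recovery. Peroxide and glucose could each shift those recoveries, so I could see reproducible protection where there is none.

I will load blocks with PBS, fresh medium and 1 M sorbitol, run both strains under every treatment with the full wait, and divide each estimate by the one from medium. Most probable numbers are noisy, and I know of no dependable figure for this loss, so I need plenty of replicate wells.

If sorbitol recovers cells well, it replaces PBS for all samples, and each block gets transferred immediately. I will also use matched prototrophs and a lower peroxide dose for the mutant, held constant across pretreatments. Until then, I cannot call trehalose unnecessary.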